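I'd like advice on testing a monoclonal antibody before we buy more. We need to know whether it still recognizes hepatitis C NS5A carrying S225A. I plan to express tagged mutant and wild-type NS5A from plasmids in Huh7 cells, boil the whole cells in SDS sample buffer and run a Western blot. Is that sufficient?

A hasty reading could mistake lower expression for poorer recognition, so normalize to your tag. Plasmids themselves become a concern when you infer NS5A's location during replication. Results there vary by laboratory and need checking in replicating cells beside equally impaired, unrelated mutants. Boiling whole cells in SDS erases location, so your design is sufficient. Run serial dilutions of both lysates beside an empty-vector sample, probe with the monoclonal and a tag antibody, and compare their unsaturated signal ratios. If the mutant's ratio resembles wild type's, buy the antibody.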